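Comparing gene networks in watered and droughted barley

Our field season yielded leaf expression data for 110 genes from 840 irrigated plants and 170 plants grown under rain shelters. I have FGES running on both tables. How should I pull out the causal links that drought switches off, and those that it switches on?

Best answer: Most people fit one graph per treatment and list the disagreements, but weak links common to both will often show up only among the 840 plants and look switched off. Trimming that group to 170 for everything usually makes matters worse, because you lose more true signal than you remove bias.

Give each question its own resampling. Refit FGES many times and record the fraction of graphs containing each edge for these draws:

- A uses 840 irrigated plants, with replacement.
- B uses 170 droughted plants, with replacement.
- C uses 170 irrigated plants, without replacement.

Rank switched-off links by A − B, which keeps all your irrigated power. Rank switched-on links by B − C. Here the trimming tends to lower only the term you subtract, leaving the drought evidence intact, so overall ranking quality (AUROC) is generally as good or better.

These scores are heuristic, and some weak shared links will still look switched off. Pick cutoffs by simulating plausible network pairs at your two sample sizes.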